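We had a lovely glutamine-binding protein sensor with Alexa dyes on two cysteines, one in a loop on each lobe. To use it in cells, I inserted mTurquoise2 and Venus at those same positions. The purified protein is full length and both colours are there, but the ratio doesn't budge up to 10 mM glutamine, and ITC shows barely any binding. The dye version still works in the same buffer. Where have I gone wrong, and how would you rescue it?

The insertions have most likely disrupted the binding protein. A cysteine dye leaves the backbone intact, whereas each fluorescent protein adds about 27 kDa and can distort a lobe or block closure. Both barrels can fold and glow regardless, and your ITC shows that binding itself is the problem.

1. Restore the loops and fuse the fluorophores to the termini. Both termini of E. coli GlnBP lie in the large lobe, but closure may still reorient the fluorophores enough to change FRET. That isn't guaranteed, so screen all pairings of native and circularly permuted donors and acceptors for opposite changes in the two peaks. Then try linkers of three, five and seven residues.
2. If that fails, make each single insertion and test by ITC. Check by size exclusion that they're monomeric. Keep a tolerated insertion, ideally in the small lobe, and put the other fluorophore on a terminus.
3. If neither site is tolerated, add flexible linkers of three to six residues per side, or try other exposed loops away from the cleft and hinge. Shorten the linkers once binding returns.
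4. Fall back on a published FLIPQ glutamine sensor.

Before cloning, dialyse extensively and repeat the ITC, because these proteins can purify with glutamine bound and look inactive. For cells, you'll eventually need to weaken the native submicromolar affinity to suit millimolar cytosolic glutamine.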